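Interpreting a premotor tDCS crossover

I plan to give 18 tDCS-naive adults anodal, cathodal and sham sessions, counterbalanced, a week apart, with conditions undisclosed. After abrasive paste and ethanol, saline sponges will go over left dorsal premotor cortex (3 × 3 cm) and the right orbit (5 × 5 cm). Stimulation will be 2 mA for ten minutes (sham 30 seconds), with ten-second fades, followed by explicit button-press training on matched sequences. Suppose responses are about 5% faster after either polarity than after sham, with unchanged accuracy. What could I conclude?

The small electrode is what draws my attention. Passing 2 mA through 9 cm² gives about 0.22 mA/cm², roughly four times the density under a conventional 35 cm² pad, and the skin has just been abraded. A brief sham works when real stimulation soon stops being noticeable. Here I would expect tingling or burning to persist in many participants. They start naive, but each experiences all three sessions and can compare them.

Could that produce a 5% gain? On a response of roughly 400 ms, it is only 20 ms, well within the reach of expectation, effort or arousal, without any loss of accuracy. Both polarities would feel stronger than sham, so this explanation predicts the observed pattern. Equal effects do not disprove a cortical action, since cathodal stimulation at 2 mA is not reliably inhibitory, but they cannot distinguish one from sensation.

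I also cannot localise any cortical effect, because current crosses neighbouring motor and frontal regions, and the orbital electrode's 0.08 mA/cm² is itself potentially active.

I could conclude only that both active procedures speeded responses relative to this sham, with unmatched sensation a strong candidate explanation. I would not claim premotor modulation or improved sequence learning. Before running it, I would add an equally intense control montage away from premotor cortex, drop the abrasion, consider topical anaesthetic, and collect sensation ratings and condition guesses. Random-sequence blocks would separate general speeding from learning.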